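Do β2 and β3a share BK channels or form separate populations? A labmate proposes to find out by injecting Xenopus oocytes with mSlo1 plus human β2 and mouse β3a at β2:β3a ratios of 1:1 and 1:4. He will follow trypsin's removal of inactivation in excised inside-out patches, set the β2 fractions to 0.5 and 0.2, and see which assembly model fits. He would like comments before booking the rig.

Those fixed fractions would start both models from the wrong composition, and the fits could fail to converge. Human β2 has an approximately sixfold per-unit advantage over mouse β3a in oocytes, putting his fractions nearer 0.85 and 0.6. Limited β3a translation is one possible cause, and readier assembly of β2 with α is another. The fix is the same for both.

The essential change is to calculate the β2 fraction inside the fit as p = sQ2/(sQ2 + Q3). He supplies the injected β2 and β3a amounts, Q2 and Q3, and fits the advantage s. Each model should account for every ratio together with just one s, while digestion time constants stay at the values measured for each subunit by itself.

He also needs more β3a. He should keep 1:4 and add 1:8, 1:12 and 1:24 as his fitting series, with β2:α held at 1:1 by weight and no change of cRNA stocks or oocyte batch. With those revisions and the two single-subunit controls, he should book the rig.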